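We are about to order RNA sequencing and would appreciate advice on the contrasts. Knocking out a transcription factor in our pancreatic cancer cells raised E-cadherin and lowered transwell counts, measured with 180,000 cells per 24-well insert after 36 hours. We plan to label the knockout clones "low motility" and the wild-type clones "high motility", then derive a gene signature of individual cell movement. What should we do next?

Verify those labels before paying for sequencing. Your seeding nearly carpets the filter, and clones with more E-cadherin may cling together there. Their counts could fall even if lone cells move as well or better, leaving you with a signature of cohesion or one whose direction is backwards.

Rerun both genotypes with 20,000 cells per insert and, in parallel, 200,000. Stop sets at 4, 8 and 16 hours, provided these fall short of the doubling time. View the upper faces before swabbing, and use the shortest incubation that yields usable counts while both sparse groups are largely unclustered. For scarce migrants, score the full filter and increase the number of inserts first.

At that time point, compute knockout ÷ wild type for each density. If both ratios are similarly below one, keep your labels. If they diverge, assign labels from the sparse result and record the dense phenotype separately. A sparse ratio near one means these clones offer no motility contrast. How often crowding reverses a result is unknown, so let this comparison decide.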